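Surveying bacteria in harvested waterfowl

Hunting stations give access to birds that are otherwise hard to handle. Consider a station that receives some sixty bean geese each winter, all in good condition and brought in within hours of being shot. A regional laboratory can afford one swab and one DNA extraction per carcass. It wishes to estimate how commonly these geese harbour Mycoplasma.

The swab should be taken from the cloaca. Experience with chickens suggests the oropharynx, but the mycoplasmas of geese are associated with the vent and reproductive tract, and their presence there requires neither captivity nor illness. Cloacal samples may be positive in well over half of a group whose throats yield almost nothing.

Rotate a sterile synthetic swab against the lining, 1–2 cm inside the vent. Keep it cool in PCR-compatible preservative and freeze it the same day at −20 °C or colder. Screen by genus-specific 16S rRNA PCR, including an internal control for inhibition. Test positives for M. anserisalpingitidis first, followed by M. anseris, M. anatis and M. cloacale. Sequence 16S from unidentified positives, and part of rpoB from a selection of M. anserisalpingitidis positives.

Express DNA detection as positives over birds tested, stating host and site. The supporting evidence is limited, and rates may shift with season and population. Where funds permit, sample some carcasses at both sites and count the carriers that each site alone reveals.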